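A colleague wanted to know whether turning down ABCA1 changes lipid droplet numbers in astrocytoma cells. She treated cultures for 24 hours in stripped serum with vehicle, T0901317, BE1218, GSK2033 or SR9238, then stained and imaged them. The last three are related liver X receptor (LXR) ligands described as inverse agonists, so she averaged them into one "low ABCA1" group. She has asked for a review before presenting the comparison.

Such data arise from each ligand favouring particular receptor-coregulator complexes, which differ even among close analogues. Her group may therefore mix opposite treatments. BE1218 partially activates an astrocytoma ABCA1 reporter, whereas GSK2033 and SR9238 suppress it. That evidence is limited, so she should run ABCA1 concentration-response curves in her own cells and medium, calculating 100 × (compound − vehicle)/(T0901317 maximum − vehicle). She should then regroup the images by the sign and size of the response at her working concentration, using recruitment of the coactivator SRC1 to LXRβ as supporting evidence.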